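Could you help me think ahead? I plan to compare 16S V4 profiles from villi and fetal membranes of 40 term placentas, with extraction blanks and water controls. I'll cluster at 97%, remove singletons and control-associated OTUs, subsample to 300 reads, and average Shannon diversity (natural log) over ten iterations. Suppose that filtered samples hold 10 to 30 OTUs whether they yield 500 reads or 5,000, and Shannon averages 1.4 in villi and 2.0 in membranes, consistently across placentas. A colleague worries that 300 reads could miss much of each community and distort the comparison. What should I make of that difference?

I'll start with how much 300 reads can miss in communities this small. An OTU at 1% abundance appears in about 95% of such subsamples, and one at 0.1% in about a quarter. So I would lose some rare OTUs, but they barely affect Shannon diversity, with a 0.1% OTU contributing only about 0.007. Richness also stays at 10 to 30 OTUs across a tenfold range of depth, which argues against a large hidden tail in the filtered data.

The downward bias in Shannon is roughly the number of OTUs minus one, divided by twice the read count. That gives about 0.015 for 10 OTUs and 0.05 for 30, perhaps slightly more if many are very rare. Averaging ten iterations reduces noise without removing this bias, but to explain your result, the bias would have to differ between sites by 0.6, more than ten times my estimate. If anything, I would expect the more diverse membranes to lose slightly more, narrowing the gap.

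I also wonder where the DNA comes from, since placenta carries very little bacterial material. Your blanks and filtering address reagent contamination, but they cannot identify bacteria picked up during delivery, to which membranes are more exposed. That could contribute to a real difference between the specimens, so it limits any claim about resident communities, although it does not undermine the diversity calculation.

I would therefore accept that the filtered membrane profiles are more diverse than the villous ones, and that subsampling to 300 reads did not create the difference. The values correspond to about 7.4 versus 4.1 equally abundant OTUs, or roughly 1.8 times the effective diversity. I would keep the analysis and report the paired difference as one in detected bacterial DNA. Recalculating on the deeper samples at 1,000 reads should show your colleague nearly the same gap.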